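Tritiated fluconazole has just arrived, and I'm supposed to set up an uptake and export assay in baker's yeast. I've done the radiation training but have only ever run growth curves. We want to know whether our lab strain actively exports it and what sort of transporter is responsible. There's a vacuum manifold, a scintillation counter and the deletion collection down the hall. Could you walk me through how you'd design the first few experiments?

Establish energy-dependent export first, then test mutants, with Pdr5 as the favourite.

1. Starve washed log-phase cells in glucose-free buffer for two hours. Try OD 5 with 100 nM labelled fluconazole at 30°C, sampling until uptake plateaus.
2. Filter 200 µL samples on glass fibre, wash three times with ice-cold buffer and count. Run cell-free and time-zero blanks first, presoaking filters in unlabelled fluconazole if background is high.
3. Resuspend loaded cells in drug-free buffer with or without 2% glucose, sampling at 0, 2, 5, 10 and 30 minutes. Faster loss with glucose indicates active export.
4. Compare pdr5, snq2 and yor1 deletions (ABC transporters) and flr1 (proton antiporter) with the collection's parent, using three independent cultures. Confirm hits by deletion and complementation in your strain.

Meanwhile, fluconazole growth curves will shortlist mutants without spending label.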